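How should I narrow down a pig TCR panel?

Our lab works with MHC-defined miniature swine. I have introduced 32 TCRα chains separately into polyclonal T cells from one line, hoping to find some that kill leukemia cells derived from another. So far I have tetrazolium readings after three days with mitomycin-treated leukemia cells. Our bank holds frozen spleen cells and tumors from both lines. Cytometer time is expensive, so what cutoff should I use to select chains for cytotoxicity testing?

No cutoff on those readings will reliably rescue a chain that triggers killing without measurable proliferation. You need a second stimulator, and your leukemia line's MHC-matched spleen cells provide one. They include professional antigen-presenting cells, which may explain why splenocytes reveal responses that tumors miss.

Plate 100,000 responders with 300,000 mitomycin-treated, washed splenocytes in round-bottom wells. In parallel, use 50,000 treated tumor cells in flat-bottom wells. Include responder-line stimulators and responders alone, culture triplicates for 72 hours, and repeat.

Within each assay, your cutoff is a significant increase over the chain's own backgrounds and over allogeneically stimulated untransduced and vector-only cells, using ANOVA with Tukey's correction. **A pass in either assay earns cytometer time.**

Spleen cells may display antigens the leukemia lacks, so finish with 24 hours on untreated fluorescent targets at 2:1, followed by propidium iodide. Keep chains that raise the dead fraction above controls while sparing the responder-line tumor.

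Tumor-only screening might lose half your killers, but that comes from thin mouse evidence. Tabulate both screens against killing, including some double negatives.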